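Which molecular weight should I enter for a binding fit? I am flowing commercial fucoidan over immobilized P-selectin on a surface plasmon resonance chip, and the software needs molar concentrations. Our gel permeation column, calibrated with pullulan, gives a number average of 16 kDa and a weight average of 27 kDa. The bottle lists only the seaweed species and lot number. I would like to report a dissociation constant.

Enter neither until you know that the bottle contains fucoidan. Your calibration assigns a mass to anything eluting at a given time. Products sold under this name can lack detectable fucoidan, and even adding light scattering would not settle identity. If yours were mannitol, at 182 Da, your molarities would be roughly a hundred times too low and refer to the wrong compound.

Send untreated powder for three tests. Ask for an infrared spectrum, checking for sulfate at 1210–1260 cm⁻¹, because general carbohydrate bands prove little. Request acid hydrolysis followed by anion-exchange sugar analysis, with fucose, glucose, mannitol and uronic acids reported per gram. Finally, get combustion carbon and sulfur. The expression 2.25 × (%S/%C) estimates sulfates per six-carbon sugar if all sulfur is bound sulfate.

If these agree on abundant fucose and sulfate, use the number average to count chains and call the constant apparent, since the chains vary in length and can bind at several sites. If either component is absent, buy another lot and test that. Report material dominated by other components as a mixture.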